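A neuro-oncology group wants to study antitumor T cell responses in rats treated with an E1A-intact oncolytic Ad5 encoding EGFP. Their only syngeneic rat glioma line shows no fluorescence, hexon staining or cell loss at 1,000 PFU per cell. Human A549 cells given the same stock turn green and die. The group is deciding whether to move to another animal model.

**Do these results establish failed entry?**

No. Infection can stall early. Mouse tumor cells lacking EGFP, hexon and killing can still express E1A, raise MHC I and CD80, and respond in vivo.

**Which measurement should decide?**

Blot for E1A at 24 and 48 hours, with A549 and immediately washed controls. Keep the line if new E1A appears. Drop it only if the top dose is negative while A549 is positive.

**Would E1A guarantee a response?**

No. Support comes from one mouse model, so measure both surface markers and test efficacy in immunocompetent rats.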